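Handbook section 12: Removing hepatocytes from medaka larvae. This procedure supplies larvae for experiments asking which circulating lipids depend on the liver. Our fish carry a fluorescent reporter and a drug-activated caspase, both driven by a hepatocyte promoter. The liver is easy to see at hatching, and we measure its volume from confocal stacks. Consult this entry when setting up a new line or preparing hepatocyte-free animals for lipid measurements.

A brightly fluorescent organ can still contain immature cells that have yet to express the transgene. These may escape treatment and quickly replace lost tissue, so schedule ablation by when growth slows.

1. Label untreated larvae with EdU for 48 hours at successive ages to find when hepatocyte proliferation drops.
2. Pilot ablations before and after that age. The rule comes from zebrafish acinar cells and its mechanism is unconfirmed, so medaka liver needs its own timing, dose and exposure.
3. Collect at 0, 2, 4, 6 and 8 days after washout, following 48 hours of EdU, to capture both clearance and regrowth.
4. Divide treated volume by age-matched control volume. Assess completeness around days 2–4, since debris inflates earlier values and regrowth obscures later ones.
5. Count reporter-labeled nuclei and measure hepatocyte transcripts by qPCR, because fluorescent clumps mimic cells.
6. If reporter-positive, EdU-positive cells are common through day 4, postpone treatment. Higher doses cannot remove nonexpressing cells.
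7. Stain for an independent lineage marker, since reporter-negative progenitors may persist.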